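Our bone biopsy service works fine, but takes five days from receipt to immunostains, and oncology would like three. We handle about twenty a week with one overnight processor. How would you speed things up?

I'd aim to save one day in decalcification and another by ordering immunostains up front. At four biopsies a day, one processor should be enough. First check the timestamps on your last twenty cases to see where they wait.

On the day of receipt, separate any soft tumour or clot and process it that night without decalcification, provided it has had at least six hours in formalin. This gives you immunostains a day or two later and your best molecular block.

Fix the bony cores overnight. On day one, decalcify in 10 to 14% EDTA, pH 7.2 to 7.4, at 37°C with stirring, using at least twenty volumes. Thin trabecular cores may make that evening's run, but many need 24 hours. For denser cores, 5 to 10% formic acid is quicker, at some cost to nucleic acids. Avoid hydrochloric acid, which damages both antigens and DNA.

Embed and cut first thing on day two or three, taking eight to ten spare sections with the H&E. Agree standard panels and a late morning ordering cutoff so that staining finishes the same day.

Validate the changed decalcification on paired tissue, especially for predictive markers, then pilot it for a month. Ask for morning biopsies early in the week, and agree with oncology that the target means three working days, with exceptions for cortical bone.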